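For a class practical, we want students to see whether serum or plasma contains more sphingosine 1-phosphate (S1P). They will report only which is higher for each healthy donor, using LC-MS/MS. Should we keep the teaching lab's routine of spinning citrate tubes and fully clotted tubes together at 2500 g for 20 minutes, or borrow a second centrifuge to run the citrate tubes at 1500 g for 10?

Your routine is on the forceful side, and procedures pushed beyond their optimum can lose ground. Ketone labelling in natural organic matter, for instance, falls off at large reagent excess for reasons unknown. With citrate blood, a long, hard spin can lift S1P slightly above a moderate one that clears platelets, possibly by compressing red cells. Experience differs among labs, so you would check counts and paired samples if you were transferring a reference value.

To spoil your practical, though, that lift would have to rival the gap between plasma and serum. Clotting roughly doubles S1P, and your students are reporting only the order. A slight increase in the plasma cannot reverse it. Keep the single centrifuge, and spin both sets of tubes together as usual.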